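An answer obtained by one route carries an uncertainty that the route itself cannot display. Chemists who rank weak binding by magnetic resonance often follow one hydrogen atom in each molecule. Following another can reverse the ranking. The reason is unknown, and the first atom's curve need give no hint of trouble.

Zoologists who test whether a third molar is as large as theory predicts can find it too big by length and too small by area, since area also depends on width. Both estimates may be precise. Like the chemists, they discover the fragility only by taking a second route.

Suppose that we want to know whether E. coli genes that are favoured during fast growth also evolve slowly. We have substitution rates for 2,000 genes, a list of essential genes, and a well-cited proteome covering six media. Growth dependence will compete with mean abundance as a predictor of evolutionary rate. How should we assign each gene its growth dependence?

Fitting slopes to the proteome at hand would resemble trusting one atom or one tooth dimension. Other studies often give the same gene the opposite sign, probably because each has its own errors and conditions. Noise in a predictor shrinks its apparent effect, and slopes need more conditions than means do. Mean abundance could thus win unfairly.

Conflicting atoms or tooth measures are best reported side by side. Here we want an average over environments, so we can combine the estimates. Gather every wild-type, steady-state dataset in which growth rate varies at least twofold, aiming for dozens of conditions. Regress log copy fraction on growth rate within each, so that laboratory offsets cannot pose as growth effects. Average each gene's slopes, weighting by the reciprocal of the squared standard error. Then rerun the contest on about 100 random subsets of conditions at several sizes. If growth dependence is still gaining ground when all are included, its contribution is probably underestimated and it should not yet be declared the weaker predictor.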